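Dear student,

Clip the last amino acid from a certain ion channel's tail, and in cells it seems to stop binding its partner, 14-3-3. Yet a synthetic, phosphorylated version binds only moderately less well than normal. The missing residue also helps the tail acquire the phosphate that binding requires. One small part serves two processes, and cells report on both.

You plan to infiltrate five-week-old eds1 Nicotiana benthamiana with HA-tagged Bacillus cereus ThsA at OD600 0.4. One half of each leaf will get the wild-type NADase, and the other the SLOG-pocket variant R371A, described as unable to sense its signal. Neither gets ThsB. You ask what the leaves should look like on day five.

Predicting two healthy halves means trusting R371A to affect sensing alone, much as the clipped tail was trusted to affect binding alone. The channel gives grounds for doubt, but cannot tell you the direction. That you simply have to know: wild type lowers NAD+ mildly and the tissue survives, while R371A lowers it further and the tissue dies. You could easily blame a mixed-up culture.

The likely reason is that the SLOG domain also keeps the enzyme quiet, although heightened sensitivity to plant metabolites remains possible. Regard pocket mutants as potential gains of function until compared with unstimulated wild type in your host. Keep your paired halves, sample NAD+ at 40 hours and blot for comparable protein. Add catalytically dead N112A and the N112A R371A double mutant, which should neither deplete NAD+ nor kill.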